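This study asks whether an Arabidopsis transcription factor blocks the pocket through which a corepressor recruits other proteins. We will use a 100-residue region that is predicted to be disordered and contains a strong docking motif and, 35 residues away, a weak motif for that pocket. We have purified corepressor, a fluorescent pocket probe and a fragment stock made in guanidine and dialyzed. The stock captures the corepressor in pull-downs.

**Material.** Conclusions will rest on a new batch, lysed cold with lysozyme and never exposed to denaturant or heat. Guanidine may erase local structure that aligns the motifs, and dialysis may not restore it. The pull-down cannot exclude this, since docking alone could produce it. Controls lacking the weak motif or a working anchor will be purified identically.

**Primary outcome.** We will measure pocket competition by fluorescence polarization, determining the probe's Kd for each corepressor batch. Given total corepressor P, probe L, fragment C and bound probe B, free corepressor is R = Kd × B/(L − B), and bound fragment is X = P − B − R. The competition constant is Kc = R × (C − X)/X.

**Interpretation.** Overall affinity will be measured without washes. A Kc near the overall dissociation constant, with weaker binding by the deletion control, will support simultaneous engagement.

**Existing stock.** Lasting damage has little documentation and may not occur here. We will use this stock only if its mass is correct and its Kc matches the native batch.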